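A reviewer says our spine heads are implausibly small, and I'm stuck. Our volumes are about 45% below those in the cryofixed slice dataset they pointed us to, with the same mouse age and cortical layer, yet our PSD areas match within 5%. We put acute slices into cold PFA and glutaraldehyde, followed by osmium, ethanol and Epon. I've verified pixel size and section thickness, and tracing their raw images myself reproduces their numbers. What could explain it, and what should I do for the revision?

Most likely the heads really did shrink during preparation, since your checks largely exclude measurement error. In immersion-fixed, dehydrated cortical slices, heads can shrink while PSDs keep their size, probably because the protein scaffold is more rigid. A 45% volume loss is about 18% per axis, which would also have cut PSD area by a third if it were uniform. Heads don't shrink in every preparation, and cryofixed slices can be swollen from cutting, so check this in your own tissue.

I'd consider these causes:

1. Immersion fixation may have drawn water out. PFA and glutaraldehyde mixtures are strongly hyperosmotic, and cells can change volume before they are fixed. Check the buffer osmolality separately, and try less PFA with microwave-assisted fixation.
2. Cold may have altered the spines before the fixative reached them, as chilling disrupts spine actin and can cause retraction. Let slices recover for at least an hour, then fix at about 35 °C.
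3. Dehydration and embedding may have added shrinkage. Measure distances between landmarks before osmium and after curing to estimate it, though heads can shrink more than the tissue overall.

Start with your existing images by plotting head volume against PSD area for both datasets. Smaller heads across the range of PSD sizes would support a preparation effect. Also compare depth below the slice surface and recovery time, since both affect spines.

For the revision, the best experiment is to split slices from about three mice between your original protocol, warm rapid fixation, and high-pressure freezing with freeze substitution, then trace about 300 head profiles per condition blind at matched depths. If warm fixation restores head size, the initial fixation is responsible. If only freezing does, chemical processing more broadly is implicated. Find the multiplier that aligns fixed and frozen profile areas across the whole distribution, and raise it to the power 1.5 to correct volumes. Compare PSD lengths separately. Without access to a freezer, the warm versus cold comparison is still worthwhile.

If new tissue isn't feasible, show the reviewer your calibration, your retracing of their images and the matching PSD areas. Report the volumes as uncorrected values from chemically fixed tissue, and rest your conclusions on PSD area and comparisons between identically processed groups. You can add provisional estimates for heads alone, multiplying diameter by 1.22 and volume by 1.81. Avoid scaling whole reconstructions up to match, which would inflate the PSD areas by about 50%.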